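# A 55 kDa band on a 6E10 blot may not be amyloid-β

Western blots probed with the antibody 6E10 show a band at about 55 kDa in hippocampal lysate from PS19 mice, which express human P301S tau but no human amyloid precursor protein (APP). This band cannot be human amyloid-β (Aβ). In mice carrying both transgenes, comparison with wild-type alone could therefore lead you to count it as an Aβ oligomer.

The likely explanation is that 6E10 binds human tau, but this is unconfirmed. The anti-mouse secondary could instead be detecting the mouse's own IgG heavy chain, which perfusion makes less likely but does not rule out.

If your mice express human tau, measure each band separately and leave any near 55 kDa out of Aβ totals. This avoids the error under either cause, though it may omit real Aβ of the same size.

If you need that band, obtain tau-only lysate matched for age, brain region, extraction and tau variant. This control is workable with 6E10 at 1:500 and anti-mouse HRP at 1:10,000, though it has not been shown to outperform other controls. Then run this check:

1. Load equal amounts of experimental, tau-only and wild-type lysate on duplicate blots.
2. Omit 6E10 from one, and image both at equal exposure.

This separates 6E10 binding from secondary binding, but cannot identify tau. If the band appears without 6E10, try IgG depletion and repeat. If it requires 6E10 and appears in tau-only lysate, try tau immunodepletion against a mock depletion. If all controls are blank, still confirm it with an end-specific Aβ antibody, because 6E10 also binds APP fragments.

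The band is known to occur in the hippocampus of PS19 mice on a C57BL/6 background, with one blot protocol. Whether it appears in mice carrying both transgenes, in other tau lines, or with other extracts or antibodies is not established. Up to six months of age, PS19 lysate gives no false signal at the APP band, about 100 kDa, or the small Aβ oligomer band, about 12 kDa.

In models without human tau, such as J20, a wild-type control is adequate for assigning those two bands to the APP transgene. These models need no tau-only control, but a band near 55 kDa still needs a secondary-only blot and an end-specific antibody.

If your mice express human tau, keep the 55 kDa band out of Aβ totals until you have identified it as Aβ.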